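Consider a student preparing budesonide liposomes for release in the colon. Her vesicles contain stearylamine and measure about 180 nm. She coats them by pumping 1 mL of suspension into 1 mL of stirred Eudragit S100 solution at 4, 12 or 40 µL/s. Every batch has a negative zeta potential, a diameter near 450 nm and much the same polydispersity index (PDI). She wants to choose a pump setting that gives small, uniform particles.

Reporting that addition rate has no effect would overlook the possibility that all three settings cause similar aggregation. Even her fastest addition lasts 25 seconds. The first vesicles probably become coated and negative, then bind the positive ones that follow. Zeta potential cannot reveal this, because coated clusters are negative too.

She should extend the comparison until the vesicles enter almost together. This means making replicate batches at one slow rate, at about 250 µL/s (four seconds), and by a single quick injection, always into excess polymer stirred at about 1000 rpm. The best condition is the one that reproducibly brings size and PDI closest to the uncoated values, with electron microscopy as a check for clusters. Rate can be dismissed only if the quickest addition also fails to help. The evidence comes from one formulation, so she must measure her own gain.

Persistent aggregation calls for faster stirring, more dilute liposomes or a higher vesicle charge. She should also vary polymer concentration alone, both downward and upward, since a shortage causes clumping but a surplus can enlarge particles.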